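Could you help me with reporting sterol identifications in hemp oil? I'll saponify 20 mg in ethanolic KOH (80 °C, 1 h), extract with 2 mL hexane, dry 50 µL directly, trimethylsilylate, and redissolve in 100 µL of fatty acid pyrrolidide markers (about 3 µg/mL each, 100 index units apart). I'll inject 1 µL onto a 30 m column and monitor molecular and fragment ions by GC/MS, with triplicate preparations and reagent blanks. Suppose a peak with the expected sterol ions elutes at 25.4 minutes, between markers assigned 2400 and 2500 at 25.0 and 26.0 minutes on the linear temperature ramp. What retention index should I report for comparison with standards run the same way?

I picture myself as a sterol molecule in this oil. An hour in hot alkali frees me from any ester and leaves my ring system intact, while the triglycerides around me become soaps. With water present to split the phases, I move into hexane and nearly all the soap stays behind. I am too involatile to be lost on drying, and once silylated I wait safely in the vial as long as it stays dry.

On the column, my main worry is crowding. Could a large neighbouring band overload the phase and shift me relative to the markers? Hemp oil is roughly 0.5% sterols, so 20 mg supplies about 100 µg. Taking one fortieth of the extract and injecting one hundredth of that delivers roughly 25 ng of total sterols, alongside 3 ng of each marker. Distortion on an ordinary capillary column generally needs something like 100 ng or more in one band, and even sitosterol should be well below that. Traces of fatty acid carried over from the unwashed extract become silyl esters and mostly run well ahead of me.

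Could a co-eluting sterol disguise my apex? At these loads we travel essentially independently, and our molecular and fragment ions will usually let me be timed separately. An unresolved isomer with the same ions remains a limit on naming me, but nothing here suggests one. The markers also experience the same flow and temperature ramp as I do, so ordinary drift largely cancels. I reach the detector as the same TMS ether as the standard, at the same relative position.

On a linear ramp I interpolate linearly: 2400 + 100 × (25.4 − 25.0)/(26.0 − 25.0) = 2440. I would report 2440 for the TMS derivative on the fatty acid pyrrolidide scale, state the column phase and temperature programme, and compare it directly with standards run the same way.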